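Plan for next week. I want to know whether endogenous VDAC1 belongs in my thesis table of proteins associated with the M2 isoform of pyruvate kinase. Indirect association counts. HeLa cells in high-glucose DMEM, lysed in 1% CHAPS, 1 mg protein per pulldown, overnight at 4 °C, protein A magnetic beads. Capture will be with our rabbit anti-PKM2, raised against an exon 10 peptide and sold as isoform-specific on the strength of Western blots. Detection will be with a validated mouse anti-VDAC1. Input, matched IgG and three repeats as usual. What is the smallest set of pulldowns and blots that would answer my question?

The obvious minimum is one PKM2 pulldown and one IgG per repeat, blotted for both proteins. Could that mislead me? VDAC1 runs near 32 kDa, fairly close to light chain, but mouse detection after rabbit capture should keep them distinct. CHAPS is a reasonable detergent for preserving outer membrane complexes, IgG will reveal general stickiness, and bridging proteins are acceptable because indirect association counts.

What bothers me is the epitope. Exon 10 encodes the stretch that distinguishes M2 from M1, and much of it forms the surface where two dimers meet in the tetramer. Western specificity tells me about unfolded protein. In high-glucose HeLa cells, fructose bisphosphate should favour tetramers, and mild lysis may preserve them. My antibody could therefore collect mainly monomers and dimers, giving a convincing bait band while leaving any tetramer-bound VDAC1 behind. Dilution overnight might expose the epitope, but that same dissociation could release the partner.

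A blank would therefore mean only "not detected". Would a positive be any safer? If folding can change what the antibody sees, I cannot assume it still distinguishes M2 from the similar stretch in M1, and IgG would never reveal that failure.

Whether this matters in cells so dominated by M2 is beyond deduction, and has had to be tested by experiment. An anti-PKM2 that looks clean on blots can concentrate PKM1 that is undetectable in HeLa input, and can recover partners even from PKM2-knockout cells. How many antibodies do this is unknown, so mine needs checking.

My minimum is four pulldowns per repeat: anti-PKM2 and IgG, each from wild-type lysate and from an exon 10 knockout that still makes PKM1. I will run inputs and eluates on duplicate membranes, one for PKM2 and VDAC1 and the other for PKM1. Wild-type enrichment earns a table entry if VDAC1 and PKM1 both fall to IgG levels in the knockout pulldown despite being in its input. If both remain, M2 association is still possible, but I will report the isoform as unresolved.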